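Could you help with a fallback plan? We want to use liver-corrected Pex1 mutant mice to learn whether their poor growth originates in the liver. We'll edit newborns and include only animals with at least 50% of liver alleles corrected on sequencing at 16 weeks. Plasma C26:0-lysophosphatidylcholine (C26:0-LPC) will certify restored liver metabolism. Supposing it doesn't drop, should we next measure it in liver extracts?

Most people would suspect failed injections, but your sequencing requirement already excludes those.

I would look instead at the use of a single compound to certify a whole organ. A concentration reflects everything that feeds and drains that particular compound, and repairing one pathway may leave the balance where it was. Sampling closer to the repair doesn't necessarily help. Your LPC depends on phospholipid synthesis, acyl remodeling, lysophospholipases, biliary clearance and possibly supply from uncorrected tissues. If it stayed high in both samples, you might take that as double proof of failure and discard the very animals that could answer your growth question.

And high is what you should expect. In this model, C26:0-LPC remains near untreated levels at 16 weeks in the liver itself as well as in plasma, while total hepatic C26:0, histology and gene expression come close to normal. Which process accounts for this is unknown.

So spend the liver on other measurements. Assay total C26:0 after hydrolysis, phytanic and pristanic acids, and C27 bile acid intermediates, and examine histology and the peroxisomal membrane protein ABCD3. If these remain abnormal too, suspect inadequate correction. If they recover, keep the animals in your growth analysis, and describe them as liver-corrected with persistent C26:0-LPC, whose own effects you haven't excluded.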